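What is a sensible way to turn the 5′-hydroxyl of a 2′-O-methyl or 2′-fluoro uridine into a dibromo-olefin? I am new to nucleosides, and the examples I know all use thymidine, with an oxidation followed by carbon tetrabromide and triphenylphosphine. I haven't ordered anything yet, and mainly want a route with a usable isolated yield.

Use the N3-benzoyl route. Thymidine manages without base protection, but your two uridines give extremely poor yields and a highly polar material, probably from a side reaction involving uracil. Heating or running longer won't turn that material into product.

Start from the 5′-O-dimethoxytrityl, 3′-O-TBDPS compound.

1. Benzoylate first, with benzoyl chloride (1.5 equiv) and diisopropylethylamine (1.8 equiv) in pyridine, for 3–4 hours at room temperature.
2. Remove the trityl with 3% trichloroacetic acid in dichloromethane and triethylsilane (3.1 equiv) for one hour.
3. Behind a shield, heat with IBX (2.5–2.6 equiv) in acetonitrile at 85 °C for two hours. Cool, filter and co-evaporate with anhydrous acetonitrile.
4. Stir CBr₄ (2 equiv) with PPh₃ (4 equiv) in dry dichloromethane at 0 °C for 30 minutes. Add the aldehyde dropwise while cold, then allow two hours at room temperature.

You should get about 50–55% across steps 3 and 4, and 35% overall. The benzoyl likely deserves the credit, but other conditions may contribute, so reproduce everything before you change anything.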